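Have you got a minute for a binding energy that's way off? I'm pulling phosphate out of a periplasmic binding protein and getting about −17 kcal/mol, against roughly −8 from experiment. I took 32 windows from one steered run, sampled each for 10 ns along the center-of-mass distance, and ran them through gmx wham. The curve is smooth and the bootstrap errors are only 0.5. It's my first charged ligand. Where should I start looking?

Start with unrelaxed windows from that single pull. These proteins close around phosphate, and 10 ns rarely lets them reopen, which inflates the well. Bootstrapping can't see this.

- Plot the interdomain distance and pocket hydration per window, then reseed several windows from the open structure. If mean forces differ, bias domain opening too.
- Check that you converted well depth to a 1 M binding free energy, including radial and restraint corrections, often worth a few kcal/mol.
- Match phosphate and pocket protonation to the experiment.
- If the gap survives, suspect overbinding to Arg and Lys, and try phosphate parameters with NBFIX corrections.

If pulling remains history dependent, switch to alchemical double decoupling, accounting for domain opening and the finite-size effects of changing the net charge.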